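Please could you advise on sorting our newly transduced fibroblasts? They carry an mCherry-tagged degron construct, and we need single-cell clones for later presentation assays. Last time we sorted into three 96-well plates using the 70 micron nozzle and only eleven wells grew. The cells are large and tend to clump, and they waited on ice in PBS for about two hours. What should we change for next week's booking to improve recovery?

Switch to the 100 micron nozzle at about 20 psi, or the 130 if the cells are very large, and cut the wait to under 30 minutes. Shear stress and two hours in plain PBS probably explain much of your 4% recovery.

Harvest at about 70% confluence just before the booking, using Accutase or TrypLE. Resuspend at 1 to 2 million cells per ml in calcium-free PBS with 2% BSA, 25 mM HEPES and 1 mM EDTA, and filter through a 40 micron strainer at the sorter. Use single-cell mode and a low flow rate, gating on DAPI-negative singlets with moderate mCherry, since very high expressers may degrade incompletely. Ask the operator to check plate alignment first.

Fibroblasts often struggle alone, so collect into 150 microliters of warm medium containing 20% serum and 50% filtered conditioned medium, without selection antibiotic. Sort five or six plates, return each promptly to the incubator, feed after a week, and allow three weeks before discarding any.

Also collect a bulk mCherry-positive pool as insurance, and plate some by limiting dilution at 0.5 cells per well. If unsorted cells clone poorly too, try irradiated feeders or sparse plating with cloning rings. If these are primary fibroblasts, use the pool or immortalize first, because clones may senesce before your assays.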